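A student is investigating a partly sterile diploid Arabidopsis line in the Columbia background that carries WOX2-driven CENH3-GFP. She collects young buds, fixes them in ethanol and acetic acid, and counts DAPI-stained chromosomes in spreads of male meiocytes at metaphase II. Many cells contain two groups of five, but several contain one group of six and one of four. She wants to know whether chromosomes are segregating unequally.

**Question 1. Does the age of these buds make her counts unreliable?**

No. Age would matter if she were counting green CENH3-GFP dots in living cells. Meiocytes, tetrads and young microspores typically contain a green autofluorescent dot that resembles a centromere and persists until the mid-uninucleate stage. WOX2-driven labeling appears only in late uninucleate spores, so live counts are made then, while the single nucleus is still decondensed. Reports on that window are mixed, and anyone using it should check bud series against a nontransgenic plant.

Her measurement, however, is of whole chromosomes stained with DAPI in fixed spreads. Neither a green dot nor the onset of the reporter enters the count. Young buds are the right material because they contain the meiotic divisions.

**Question 2. How should she complete the analysis?**

She should continue with ordinary spread scoring. First, she selects intact metaphase II cells with two distinct chromosome groups. Second, she counts each group, focusing through it and setting aside cells with unresolved overlaps. Third, she checks that the groups total ten, recording other totals separately because spreading can displace chromosomes. Fourth, she repeats this on several plants and on normal siblings prepared the same way, preferably with coded slides. Finally, she divides the number of unequal cells by the number of scorable cells for each plant and compares the genotypes.

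**Question 3. What do the cells with six and four chromosomes mean?**

They support the straightforward reading that segregation at meiosis I was unequal. All ten chromosomes are accounted for, and the shortage in one group matches the surplus in the other. If the second division proceeds normally, such a cell will yield two spores with six chromosomes and two with four. She can report the frequency from her spreads without switching to older buds.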